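To follow a gel of silk and tissue matrix as it sets, researchers watch the fluorescence of newly formed crosslinks. Unfortunately, the matrix has a glow of its own, which drops when the reagents arrive, possibly through oxidation. Subtracting the starting value therefore understates crosslinking.

Neuroscientists watching calcium signals through a mouse's skull can be misled upwards. Running can brighten the image independently of calcium, possibly as vessels narrow and less blood absorbs the light. Both fields are measuring against a background that moves during the experiment.

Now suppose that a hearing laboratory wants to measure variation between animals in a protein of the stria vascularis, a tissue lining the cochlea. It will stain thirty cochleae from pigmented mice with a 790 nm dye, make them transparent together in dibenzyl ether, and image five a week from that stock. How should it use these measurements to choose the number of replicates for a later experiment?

The calculation assumes that the baseline holds still while the measurements accumulate. If it drifts, the drift is counted as variation in the target. The stria here is the gel's changing matrix, although its error runs upwards, like the brain's. Late specimens will look richer in protein, exaggerating differences between animals and probably the number of mice required.

The laboratory must fix its schedule before calculating anything. After one to two weeks in dibenzyl ether, the stria develops nonspecific fluorescence at 647 and especially 790 nm, which can exceed true staining even when the dye survives perfectly. The cause remains unknown. Each week's five cochleae should start dehydration about three days ahead and be imaged within a week, with no rocking to tear the delicate sensory tissue. Replicate numbers should come from those measurements, once matched controls without primary antibody show no drift.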